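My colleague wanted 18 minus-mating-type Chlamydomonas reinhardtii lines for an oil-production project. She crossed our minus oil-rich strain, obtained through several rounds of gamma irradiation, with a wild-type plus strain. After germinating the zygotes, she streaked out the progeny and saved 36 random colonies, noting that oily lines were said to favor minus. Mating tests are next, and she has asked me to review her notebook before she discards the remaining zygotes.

The repeated gamma irradiation is what matters here. It can rearrange chromosomes and leave harmful mutations, so surviving progeny may depart from 1:1 despite random sampling. An excess of minus among oily lines would not establish its overall share.

She should keep the zygotes and type 50–100 progeny, unselected for oil and preferably from separate zygotes. Their minus fraction, p, sets the batch size, which averages 18/p. For about 95% assurance, she needs the smallest n with np − 1.645√(np(1−p)) ≥ 17.5. Only that count will show whether one half was a fair assumption.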